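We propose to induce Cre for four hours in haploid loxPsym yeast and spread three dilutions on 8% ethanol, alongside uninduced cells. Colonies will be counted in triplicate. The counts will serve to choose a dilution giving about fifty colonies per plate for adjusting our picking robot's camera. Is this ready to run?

Review. Growing cells after a harmful treatment tends to favour those that escaped it, so survivors need not have the intended genotype. Certain bacteria likewise grow under kanamycin while mostly appearing to lack the resistance plasmid, possibly because the drug kills slowly. Many of your colonies may indeed be unrearranged, even with a blank control, probably in part because recombination kills or slows cells.

That misleads only when a colony count is taken as a count of rearranged clones, a claim that would call for a Cre reporter and genotyping. Your counts will set a plating density for a camera, and a colony serves that purpose whatever its chromosomes. Run the three dilutions as written and take the one nearest fifty.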